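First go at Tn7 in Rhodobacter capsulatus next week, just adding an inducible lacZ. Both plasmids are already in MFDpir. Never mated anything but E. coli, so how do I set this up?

I'd do a spot mating, much as for E. coli but at 30°C. If possible, add a DAP-requiring strain carrying the conjugal helper pEVS104. Although MFDpir already has transfer genes, the two donors alone can give no colonies in the related R. sphaeroides, where the helper improves recovery. R. capsulatus may not need it, so try with and without.

Grow R. capsulatus in YPS for one to two days, and the E. coli strains overnight at 37°C in LB with their antibiotics and 0.3 mM DAP.

Wash each culture twice in antibiotic-free YPS, spinning gently, and adjust to an OD600 of about 2. Mix 100 µl of each E. coli strain with 400 µl of recipient, pellet, resuspend in 50 µl and spot onto a dry YPS plate containing DAP. Incubate aerobically overnight.

Scrape the spot into 1 ml, wash, and plate 100 µl of neat and tenfold diluted suspension, plus the pelleted remainder. Use YPS with the transposon's antibiotic and no DAP, which eliminates the donors and helper. Typical levels are 10 µg/ml kanamycin or 3 µg/ml gentamicin. Include recipient alone and a mating without the transposase donor as controls. Expect red colonies in two to four days. If there are few, try mating on RCV with DAP for 24 to 48 hours.

Restreak several twice, confirm insertion by PCR across the glmS junction with Tn7, and check that the backbone is absent. Then compare LacZ activity with and without inducer against the parent. Use ONPG and spin out the cells before reading, since the pigment makes X-gal plates awkward to judge.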